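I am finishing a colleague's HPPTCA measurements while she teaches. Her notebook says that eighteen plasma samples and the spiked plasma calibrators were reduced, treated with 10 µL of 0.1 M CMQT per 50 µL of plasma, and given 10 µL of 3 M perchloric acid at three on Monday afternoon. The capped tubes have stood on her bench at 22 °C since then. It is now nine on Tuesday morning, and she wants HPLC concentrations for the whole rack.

My first question is whether these tubes are ready. Injection time matters for HPPTCA when extracts are freshly acidified, because the remaining CMQT needs roughly five hours at room temperature to convert it into the derivative we detect. During that period, samples read low against fully reacted standards. Chilling, neutralizing or cleaning up the extracts early would also make me doubt that the reaction had finished.

This rack has spent eighteen hours at room temperature with both acid and reagent present, and the calibrators share that history. Labelling is therefore complete. The derivative lasts at least 48 hours, so today's run falls comfortably within its stable period. The fragility of unlabelled HPPTCA is no reason to start again.

I can go straight ahead. I will centrifuge for ten minutes at 12,000 × g and 4 °C, load the supernatants and run her normal C18 sequence at 355 nm. Then I will subtract the pool's endogenous signal from the calibrator peak heights, fit the line and read off the samples.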